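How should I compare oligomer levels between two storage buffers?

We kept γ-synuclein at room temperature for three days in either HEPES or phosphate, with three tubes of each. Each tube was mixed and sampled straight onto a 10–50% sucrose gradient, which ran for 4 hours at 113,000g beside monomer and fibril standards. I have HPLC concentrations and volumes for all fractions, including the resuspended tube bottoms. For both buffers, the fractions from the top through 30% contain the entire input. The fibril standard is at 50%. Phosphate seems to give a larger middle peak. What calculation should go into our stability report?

The deciding detail is that your entire input is recovered by the end of the 30% step. That leaves nothing in the dense sucrose or on the floor of the tube, so you can integrate these profiles in the ordinary way.

Protein at 40–50% would have called for more work. Dense oligomers can share that region with fibrils, and to distinguish them you would first measure what pellets from sucrose-free buffer in half an hour at 100,000g, then fractionate what stayed in solution. Neither of your buffers produced anything that deep, although your standard shows that fibrils would have got there. An extra spin has nothing to resolve.

Start by multiplying each HPLC concentration by the volume of its fraction. This matters because a small, concentrated fraction can look impressive on a plot while holding little protein. Sum these masses for each gradient, and list the total beside the mass applied so that readers can see the recovery.

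Next, draw a boundary just below the region occupied by the monomer standard, usually at the end of the 10% step. Use that same boundary for all six samples, since moving it could create an apparent buffer effect.

For each tube, divide the mass above the boundary by the total recovered and multiply by 100 to get the monomer percentage. Do the same with the mass below it to get the oligomer percentage. Enter fibrils as below the detection limit.

Finally, plot the three oligomer values for each buffer, and give the difference between the means with its confidence interval. That will show how well your impression about phosphate holds up against the variation between tubes.

Add a sentence to the report explaining that tiny or short-lived assemblies can run with monomer. Your comparison concerns oligomers that survive the separation.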